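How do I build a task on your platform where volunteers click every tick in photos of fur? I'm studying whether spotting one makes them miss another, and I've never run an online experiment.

I can't tell which platform you're using, but you need an image display that records multiple clicks, plus a Done button. PsychoPy with Pavlovia does this with a little code, while jsPsych suits you better if you know JavaScript.

1. Prepare about 120 photos, split equally among no ticks, one obvious, one subtle, and one of each. Rotate versions across volunteers so the same subtle tick appears alone and paired.
2. Make a spreadsheet of filenames, conditions and tick positions, as fractions of image size so scoring survives resizing.
3. Build one trial that marks each click, saves its position and time, and ends on Done (even with nothing marked) or after 20 seconds. Loop it in random order.
4. Score clicks within about one tick's width of a target as hits, counting each tick once, and the rest as false alarms.
5. Add consent, six practice trials and fixed instructions: "There may be no, one or two ticks." Avoid promising a tick anywhere. Without feedback, that keeps people searching or guessing until their first find, which raises lone detection without helping them find both, and so inflates your effect.
6. Allow only laptops and desktops, and preload the images.
7. With ethics approval, pilot on five to ten people, aiming for about 70% detection of lone subtle ticks and checking that misses aren't mostly timeouts, then recruit through a service such as Prolific.

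Compare subtle-tick detection alone with detection when the obvious tick was found, and report both rates. Run that analysis on your pilot data first, to prove every click is being saved.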